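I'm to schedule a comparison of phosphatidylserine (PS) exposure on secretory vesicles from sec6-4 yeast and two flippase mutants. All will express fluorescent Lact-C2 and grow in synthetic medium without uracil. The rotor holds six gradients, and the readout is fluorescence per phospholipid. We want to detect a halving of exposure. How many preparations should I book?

That depends on whether half the target means half the reading, and I'd be treating a pooled signal as though it had just one origin. Other contributors would prop it up as the target fell. I'm reminded of virus-like particles, which can seem well labelled with dye when most of it sits on co-purified cell vesicles.

My equivalent is light that doesn't depend on PS. In synthetic medium it can apparently reach two-thirds of the parent's reading, though nobody knows why and the size changes with medium. A halving would then lower fluorescence by only about 17%. Planning for 50%, I'd book too few runs and might call both mutants normal.

So each run needs a fourth gradient, for PS-free sec6-4 cho1Δ cells with the same probe and medium, and 1 mM ethanolamine in all cultures. I'll start with three independent runs, check that parent and PS-free readings separate, and calculate (mutant − PS-free)/(parent − PS-free) within each. Since subtraction magnifies uncertainty, I'll set the final number from the scatter of those corrected values.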